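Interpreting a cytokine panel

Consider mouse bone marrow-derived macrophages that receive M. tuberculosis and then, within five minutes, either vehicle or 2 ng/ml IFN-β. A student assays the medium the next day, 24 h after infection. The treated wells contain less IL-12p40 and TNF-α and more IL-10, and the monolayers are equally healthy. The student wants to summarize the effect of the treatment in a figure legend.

The direction of an IFN-β response depends on when the cells encounter it. Exposure beginning 8–12 h before infection can enhance IL-12p40 and TNF-α even as IL-10 increases. These cells received bacteria and cytokine only minutes apart, so that complication does not arise, and the straightforward reading is correct. Divide each treated value by its matched infected vehicle value and summarize the ratios across independent experiments. The legend should state that IFN-β added at infection suppressed IL-12p40 and TNF-α and increased IL-10.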